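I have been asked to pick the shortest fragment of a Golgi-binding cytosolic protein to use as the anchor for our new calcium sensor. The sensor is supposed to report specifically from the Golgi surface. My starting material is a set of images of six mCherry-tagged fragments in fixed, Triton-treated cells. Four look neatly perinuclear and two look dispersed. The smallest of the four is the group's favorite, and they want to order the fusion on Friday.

If Triton removed unbound fragment, our favorite could yield a mostly cytosolic sensor. The dispersed pair validates nothing and may have lost real binding during processing. Before ordering, I will image all six and the full protein live at matched, near-endogenous expression, masking the Golgi with an independent marker. For about 25 cells each, I will divide summed Golgi mCherry by whole-cell mCherry after background subtraction, then choose by that share. Even the best may be too cytosolic. These artifacts are not universal, so I will also compare the fixed values.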